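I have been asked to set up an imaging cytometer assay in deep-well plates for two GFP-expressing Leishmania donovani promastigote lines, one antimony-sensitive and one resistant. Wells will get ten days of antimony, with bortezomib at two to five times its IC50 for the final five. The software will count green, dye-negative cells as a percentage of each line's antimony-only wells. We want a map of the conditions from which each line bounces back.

What catches my eye is that the protocol ends with the drugs still in the wells, although the question concerns what happens after their removal. With this pairing, I cannot infer one from the other. An arrested sensitive line can look nearly as viable as its control, yet most cultures do not regrow within three weeks. A resistant line can give almost no viable cells and regrow reliably. My map could come out inverted.

I need replicate wells treated as independent cultures for every line and dose, including antimony alone. After imaging, I will save the absolute counts, wash every culture and return it to drug-free medium at 26 °C. The apparently empty wells go forward too. Each week I will look for motile promastigotes, and on day 21 I will calculate regrown wells divided by washed wells.

Recovery can take five weeks even without bortezomib, so negatives stay for six to eight weeks, protected against evaporation. I will build the map from the regrown fractions and print the scoring day on it.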